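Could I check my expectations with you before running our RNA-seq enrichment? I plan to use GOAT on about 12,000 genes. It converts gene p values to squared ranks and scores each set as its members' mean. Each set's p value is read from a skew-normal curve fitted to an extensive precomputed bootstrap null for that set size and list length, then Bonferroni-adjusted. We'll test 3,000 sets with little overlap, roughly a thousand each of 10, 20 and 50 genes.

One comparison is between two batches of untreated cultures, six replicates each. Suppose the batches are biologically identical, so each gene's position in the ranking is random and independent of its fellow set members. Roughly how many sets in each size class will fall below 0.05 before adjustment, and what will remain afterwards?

Let's start with what the null represents. If gene positions are random and independent, each real set is just a random draw from the ranking, which is what the bootstrap simulated. Because the scores come from ranks, their distribution is fixed by list length, whatever the original gene p values looked like.

What we need to check is whether the fitted curve follows that null, especially with only ten genes. Squared ranks behave like the square of a uniform variable, with a skewness of about 0.64. Averaging divides that by the square root of the set size, giving about 0.20 for ten genes, 0.14 for twenty and 0.09 for fifty. Those are mildly lopsided bell curves, which a skew-normal fitted for each size and list length handles well. To double our false positives, it would have to put the 95th percentile where the 90th belongs, an error of nearly 0.4 standard deviations. The plausible error is roughly a few hundredths.

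We should also look at the far tail, since Bonferroni takes us to 0.05/3,000, or about 1.7 × 10⁻⁵. Relative fitting errors can be larger there, but we would need about twentyfold inflation to expect even one survivor. The real scores are bounded while the fitted curve is not, so for small sets the error is, if anything, likely to be conservative.

So we expect about 50 sets below 0.05 in each size class, with a standard deviation near seven, making roughly 36 to 64 unremarkable. That is about 150 altogether, with no meaningful trend by size. After Bonferroni we should expect none, with roughly a one in twenty chance, or a little less, of a stray survivor.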